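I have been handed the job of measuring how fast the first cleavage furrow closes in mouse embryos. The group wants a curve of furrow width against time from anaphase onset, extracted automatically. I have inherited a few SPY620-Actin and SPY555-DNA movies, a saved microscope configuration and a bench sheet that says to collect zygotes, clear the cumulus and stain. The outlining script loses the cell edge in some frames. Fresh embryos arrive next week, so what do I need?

Reliable widths need a bright cortex, and that sheet leaves the zona pellucida on. Small as these dyes are, taking it off reportedly boosts labeling greatly. I will dissolve it in acid Tyrode's, retrieve the zygotes immediately and rinse in KSOM before staining. That comes before extra light or dye, which might alter cleavage itself. The saved configuration could then saturate, so I will redo the exposures on zona-free embryos. This rests on one lab's impression, so I will also compare intact siblings at equal, unsaturated settings.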